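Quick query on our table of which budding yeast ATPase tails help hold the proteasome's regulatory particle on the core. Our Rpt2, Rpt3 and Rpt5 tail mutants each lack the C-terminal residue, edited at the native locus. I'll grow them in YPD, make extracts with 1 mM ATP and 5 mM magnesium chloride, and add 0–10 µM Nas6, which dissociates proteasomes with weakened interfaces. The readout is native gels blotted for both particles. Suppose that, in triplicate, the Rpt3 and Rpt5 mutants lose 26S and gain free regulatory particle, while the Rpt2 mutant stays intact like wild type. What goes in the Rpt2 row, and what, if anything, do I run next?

A negative result is useful only if the assay could have shown a positive. Here the Rpt3 and Rpt5 mutants show that Nas6 is active and that the buffer and gel allow dissociation to be seen. Free regulatory particle rising as 26S falls also argues against simple protein loss. Nas6 binds Rpt3, but the Rpt5 result shows that it can expose weakness elsewhere. Native-locus editing and common growth conditions leave little else separating the strains.

What all three share is the assumption that removing one residue disables a tail. These tails enter pockets in the core's alpha ring, where the terminal carboxylate pairs with a lysine, while the preceding tyrosine and hydrophobic residue make further contacts. Your deletion shifts the carboxylate but leaves those other residues in place.

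The same edit therefore need not cause the same loss of grip in each pocket. It evidently weakens Rpt3 and Rpt5, but the shortened Rpt2 tail might still bind well enough to hold. A dispensable tail and an incompletely disabled one would both look like wild type, and neither your positive controls nor more replicates could tell them apart. More Nas6 would not settle it either. Since your table is about tails, the remaining contacts need to go.

Enter “last-residue deletion: no detectable destabilisation up to 10 µM Nas6; tail contribution unresolved.” Next, delete Rpt2's last five residues at the native locus and repeat the same titration beside wild type and the Rpt5 mutant. I am confident in that narrow entry, while continued binding by the shortened tail remains an untested risk.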